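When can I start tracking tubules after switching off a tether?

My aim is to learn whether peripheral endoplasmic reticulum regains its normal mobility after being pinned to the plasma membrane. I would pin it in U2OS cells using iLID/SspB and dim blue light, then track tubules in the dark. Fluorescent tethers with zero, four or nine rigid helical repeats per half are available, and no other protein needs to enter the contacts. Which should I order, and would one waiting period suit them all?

Order the zero-repeat tether, and start tracking once contact area is back at its prestimulation level. In U2OS cells, longer rigid spacers give larger contacts that dissolve more slowly and leave more behind when recordings end. With a common wait, you could mistake tubules that are still attached for a lasting loss of mobility. Even without a spacer, expect a half-time of several minutes. Should you add another construct, compare recovery in cells of similar starting membrane fluorescence before reusing the interval. For this job, go without the spacer.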